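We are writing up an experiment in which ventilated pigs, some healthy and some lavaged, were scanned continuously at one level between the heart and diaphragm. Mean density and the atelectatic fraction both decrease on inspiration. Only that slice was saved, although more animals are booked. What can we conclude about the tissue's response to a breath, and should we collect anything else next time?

A quick write-up would equate the slice's change with the tissue's, and would probably make it too small. Lung moves caudally on inspiration, and the tissue just cranial to your plane is typically denser, by some 3 HU/mm. Its arrival offsets part of the decrease. Report your existing falls as fixed-plane measurements that are likely to be conservative.

That pattern has not appeared in all laboratories or injury models, so test it in the next animals. Record three adjacent slices at once without pausing ventilation, and consistently omit large vessels and bronchi. The regression slope of inspiratory density against distance towards the head is g.

Add volume scans in expiration and inspiration at every PEEP. Register them deformably, verify the alignment and average the slice's caudal displacement to obtain d, looking at ventral, middle and dorsal regions too.

Then estimate tissue change as (inspiratory density − expiratory density) − g × d. Expect the fall to grow by something like 10 HU. As this estimate remains unvalidated, check whether tracked and stationary regions in the volumes differ similarly.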